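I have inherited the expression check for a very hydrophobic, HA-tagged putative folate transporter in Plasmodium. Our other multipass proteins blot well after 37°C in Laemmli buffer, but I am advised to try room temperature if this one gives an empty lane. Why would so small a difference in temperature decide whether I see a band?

The cause is unsettled. Aggregation in warm SDS and proteolysis during warming are both plausible, though a marginal band can also vary with preparation, transfer or exposure. What I need to remember is that a very hydrophobic protein in Plasmodium lysate can vanish after 37°C treatment yet appear after room-temperature incubation, even while other multipass proteins blot well. That comes from bench experience with one protein, without a paired comparison. If my lane is empty, I will blot a fresh aliquot after 45 minutes in Laemmli buffer at room temperature before questioning the construct.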